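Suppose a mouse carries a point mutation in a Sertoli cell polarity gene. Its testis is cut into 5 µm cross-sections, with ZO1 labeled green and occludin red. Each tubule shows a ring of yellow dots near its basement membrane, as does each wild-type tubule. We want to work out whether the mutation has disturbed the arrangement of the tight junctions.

Each dot arises where the slice crosses a junctional line in a mesh paralleling the wall. Now break that mesh into pieces that retain both proteins. Slices still hit pieces, giving basal yellow dots, while breaks resemble ordinary spaces between lines. Sections therefore cannot establish continuity.

Following lines requires viewing their own plane. Hence, stain whole tubules for ZO1, take confocal stacks through the near junctional layer and project maximum intensities. Exclude the far wall, which would superimpose another mesh. Compare several regions with controls prepared alongside, asking whether cell outlines close.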